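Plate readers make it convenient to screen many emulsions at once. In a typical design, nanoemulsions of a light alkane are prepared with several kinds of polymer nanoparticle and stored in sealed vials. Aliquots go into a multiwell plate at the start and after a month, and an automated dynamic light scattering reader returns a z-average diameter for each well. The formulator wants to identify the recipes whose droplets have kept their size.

An unchanged z-average is insufficient to pass a recipe. Like a cuvette instrument, the reader measures all sizes together, and its average can remain steady while ripening broadens the distribution. Flag wells whose polydispersity has clearly risen. Then examine candidates, fresh and aged, by analytical centrifugation, which separates sizes before detecting them. Overlay the volume-weighted distributions, and pass a recipe only if its mean and especially its width stay within replicate scatter, with no new coarse population. Hidden growth is documented for only a few related formulations, so check each candidate directly.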